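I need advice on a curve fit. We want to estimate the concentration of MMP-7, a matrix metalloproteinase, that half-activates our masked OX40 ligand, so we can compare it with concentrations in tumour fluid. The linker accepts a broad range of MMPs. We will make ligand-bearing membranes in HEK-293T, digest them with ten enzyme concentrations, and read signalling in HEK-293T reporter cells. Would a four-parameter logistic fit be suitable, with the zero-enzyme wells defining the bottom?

The model is suitable, but secure the bottom of the curve first. Zero added enzyme does not mean zero cleavage: MMPs from HEK-293T itself can bring this kind of ligand close to full activity. That would flatten your curve and leave its midpoint poorly determined.

Because labs disagree on how much this happens, start with one control plate. Load equal amounts of undigested ligand, unmasked ligand and a version carrying a 3C protease linker of the same length, plus mock membranes. Include a fully digested sample to show that activity returns. Work out leak as (undigested − mock)/(unmasked − mock).

With little leak, run your series as planned. If the 3C version is also active, fix the mask before fitting anything.

If just the MMP version is active, titrate marimastat in both the producer and reporter cultures. Clear it from the membranes before digestion, or it will inhibit MMP-7 and distort your estimate. It gives only partial relief, so if the floor stays too high, make and assay the membranes in cells lacking MMP-2, -11, -15, -16 and -17, and fit that curve.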